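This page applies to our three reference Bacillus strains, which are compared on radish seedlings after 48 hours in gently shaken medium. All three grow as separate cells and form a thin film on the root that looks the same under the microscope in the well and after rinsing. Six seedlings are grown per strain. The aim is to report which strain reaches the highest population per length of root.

Raw colony totals would wrongly favor longer roots, so length must be recorded. A further error arises when clumping strains build thick biofilms that rinse away, which calls for also measuring spread to a sterile seedling. These strains stay dispersed and their films survive rinsing, so ordinary counts are sufficient.

1. Give each root two slow dips in fresh medium to remove free cells equally from all samples.
2. Cut off the root and measure it in millimeters, so that different sizes can be compared.
3. Vortex it in 1 mL of saline with glass sand for five minutes to release the film. Inspect a drop to confirm that the cells are separate.
4. Plate a dilution series to obtain countable colonies. Multiply colonies by the dilution factor and suspension volume, then divide by the product of plated volume and root length.
5. Report mean log CFU/mm with its uncertainty, because roots vary. The highest mean identifies the leading strain under these conditions.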